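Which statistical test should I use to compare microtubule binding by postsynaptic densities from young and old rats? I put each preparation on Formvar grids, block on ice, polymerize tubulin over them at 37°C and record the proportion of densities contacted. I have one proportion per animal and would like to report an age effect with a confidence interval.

Repeat the assay before choosing a test. Ice-blocked film can itself grab microtubules at 37°C, creating accidental contacts that could distort your age effect. After cold blocking, give every grid another 15 minutes on 10% goat serum with 1:100 protease inhibitors at 37°C, rinse, and only then add tubulin. Merely warming in buffer supplies no blocker. This fix comes from one assay system, so verify that it leaves no-sample grids practically empty. Then compare your new per-animal proportions, using identically blocked, size-matched latex beads as the baseline.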